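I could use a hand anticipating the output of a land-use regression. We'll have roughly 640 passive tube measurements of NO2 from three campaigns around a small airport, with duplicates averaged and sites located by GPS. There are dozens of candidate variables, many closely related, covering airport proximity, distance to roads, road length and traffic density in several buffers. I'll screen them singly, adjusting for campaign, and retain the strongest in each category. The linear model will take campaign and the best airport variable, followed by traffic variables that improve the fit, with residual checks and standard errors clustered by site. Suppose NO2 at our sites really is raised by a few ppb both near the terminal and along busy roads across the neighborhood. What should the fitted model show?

The detail that stands out is the overlap among predictors. Terminals attract traffic, and because the airport variable enters first, it could take credit for nearby roads. That would matter if busy roads occurred only near the terminal. Yours run across the neighborhood, so sites far from the airport pin down the road effect, and entry order does not affect the coefficients once both terms are fitted. Keeping one variable per category removes most of the redundancy, and roughly 640 measurements should be ample for a few ppb, even with clustering.

The model should therefore recover both signals. Expect NO2 to fall with distance from the terminal, giving a negative coefficient for distance or a positive one for inverse distance. Expect positive coefficients for traffic density or road length, probably in the smaller buffers, with contrasts of a few ppb between near and far sites. The terminal coefficient may shrink somewhat when traffic enters but should persist, while campaign terms absorb shifts in background. Which of several similar buffers wins is partly chance and won't alter that picture.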